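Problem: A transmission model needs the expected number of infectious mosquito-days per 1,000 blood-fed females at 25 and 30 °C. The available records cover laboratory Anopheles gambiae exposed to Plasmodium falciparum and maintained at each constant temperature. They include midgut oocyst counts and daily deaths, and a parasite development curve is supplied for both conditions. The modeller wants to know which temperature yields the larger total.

Most people begin by multiplying oocyst prevalence by survival and completed development, then summing over days. This rewards 30 °C for its fast parasites while assuming that every established infection reaches the salivary glands. That assumption breaks down above 28 °C and can reverse the ranking.

To fix it, calculate 1,000 × Σ S(t) × O × C × F(t), summing over days. Here S(t) is survival, O is oocyst prevalence, C is the chance that an oocyst carrier ever develops gland sporozoites, and F(t) is the fraction of successful infections that have finished developing.

Set C near one at 25 °C and near one-seventh at 30 °C. Lengthening incubation cannot substitute for this factor, because the model would still let every infection finish eventually.

Repeat the hot calculation with C between about 0.1 and 0.2, carrying the uncertainty in O too. Support for that range is slim, so verify it where possible by dividing plateau gland prevalence by oocyst prevalence. The resulting total counts days spent carrying sporozoites and does not measure transmission per bite.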